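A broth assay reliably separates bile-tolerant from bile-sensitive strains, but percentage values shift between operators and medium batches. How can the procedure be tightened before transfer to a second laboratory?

Start by standardizing the bile and the medium pH, the likeliest sources of batch drift, and then the inoculum, which usually explains operator differences. I would fix the following in the protocol:

- Share one lot each of bile and broth, since oxgall composition varies. Defined bile salts are better for long-term use, but need a new cutoff.
- Buffer with 100 mM MES at pH 6.5, checked after adding bile, because acidity increases bile toxicity. Keep autoclave cycles identical.
- Subculture twice from frozen stock, harvest at 16 to 18 hours, and inoculate at OD600 0.05.
- Specify the vessel, volume, temperature and atmosphere, and read at one time, before the bile-free control plateaus.
- Subtract matched blanks, dilute samples above about OD 0.6, and calculate growth relative to the same strain without bile. Use plate counts if precipitate forms.
- Include tolerant, intermediate and sensitive reference strains in every run.

To locate the remaining variation, have two operators test those references in two medium batches, in triplicate on three days. If operators still disagree, have them share one inoculum to separate culture preparation from reading technique.

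Use those results to set acceptance ranges, then send the second laboratory about ten coded strains. Since classification already works, make category agreement the transfer criterion, with a borderline zone that triggers a repeat.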